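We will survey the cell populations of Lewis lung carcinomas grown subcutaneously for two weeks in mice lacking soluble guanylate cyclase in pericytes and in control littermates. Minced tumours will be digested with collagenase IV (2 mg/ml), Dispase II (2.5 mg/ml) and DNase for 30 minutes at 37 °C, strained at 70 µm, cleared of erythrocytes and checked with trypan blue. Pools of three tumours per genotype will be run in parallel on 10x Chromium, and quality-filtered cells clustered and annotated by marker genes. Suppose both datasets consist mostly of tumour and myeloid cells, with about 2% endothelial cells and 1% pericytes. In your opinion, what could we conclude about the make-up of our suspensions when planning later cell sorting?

The vascular fractions are small, which raises the question of whether the chip misses these cells. However, droplet loading is largely indifferent to cell type at these sizes, and dissociated endothelial cells and pericytes fit the channels comfortably. Modest capture or filtering differences would not make an abundant population look this rare. The larger losses usually occur during digestion and straining, which your sorting samples will share.

You can conclude that the suspensions are mostly tumour and myeloid cells. Plan on roughly 20,000 endothelial cells and 10,000 pericytes per million viable cells in either genotype, before sorting losses, and pool tumours or pre-enrich if you need more.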